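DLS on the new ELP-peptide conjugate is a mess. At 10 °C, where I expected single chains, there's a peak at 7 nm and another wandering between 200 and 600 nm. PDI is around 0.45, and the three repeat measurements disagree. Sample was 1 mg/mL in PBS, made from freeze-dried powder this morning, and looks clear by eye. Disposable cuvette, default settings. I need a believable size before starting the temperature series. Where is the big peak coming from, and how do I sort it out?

The big peak is most likely a small amount of aggregate left from freeze-drying that hasn't fully dissolved. The 7 nm peak is plausible for your single chains. Scattering rises roughly with the sixth power of diameter for small particles, so a trace of large material can dominate the intensity plot, inflate the PDI and spoil repeats while the sample looks clear.

Dissolve the powder in cold, filtered PBS and leave it at 4 °C overnight with gentle mixing. Spin at about 15,000 g for 10 to 15 minutes at 4 °C, then pass the upper portion through a chilled 0.22 µm low-binding PVDF or PES filter into a cuvette rinsed with filtered buffer. Keep everything cold, since warm fingers can take an ELP through its transition. Check concentration before and after, so you know you haven't removed much of the sample. If you have, and your ELP is short and leucine-rich, its aggregates may persist in the cold, so try 30 minutes of bath sonication on ice before spinning. That doesn't always help, so recheck recovery and DLS on a small portion.

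Dust, bubbles or condensation are the next suspects. Run filtered PBS alone at 10 °C, which should give a low, steady count rate. If it doesn't, clean up the buffer and cuvette, and use the dry gas purge if the windows fog. Allow 5 to 10 minutes for equilibration, and check that the software uses the viscosity at 10 °C, about 1.3 mPa·s, because a room temperature value will overstate the size.

If the large peak grows back after filtering, the conjugate may really be assembling, through the peptide or because conjugation lowered the transition temperature. Compare 0.25, 0.5 and 1 mg/mL at 5 and 10 °C, with unconjugated ELP as a control. If the peptide has a free cysteine, try 1 mM TCEP, provided your linker tolerates it. Cold size exclusion chromatography is the fallback for isolating single chains.

Start the temperature series once three repeats agree within about 5 to 10%, with smooth correlation curves and steady counts. If a faint large peak remains, report the small peak's size rather than the Z-average.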